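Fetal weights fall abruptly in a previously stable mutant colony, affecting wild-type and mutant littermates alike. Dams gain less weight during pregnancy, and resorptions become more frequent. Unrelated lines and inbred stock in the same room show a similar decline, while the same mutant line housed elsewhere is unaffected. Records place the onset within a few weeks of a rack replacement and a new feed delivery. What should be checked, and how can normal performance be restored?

The cause is almost certainly environmental. Feed is my first suspect, with the rack close behind, so address both now. First map affected cages against each: declines on old racks too implicate feed, while normal performance elsewhere on the same lot implicates the rack or room.

1. Check the feed's formulation, milling date, storage and autoclave records, since a maintenance diet or overheated batch can undernourish dams. Switch to a fresh lot of the proven diet, and freeze some suspect feed, with its label, for nutrient and mycotoxin testing.
2. Test water flow at each cage, because poor valves reduce both drinking and eating. Flush the lines and provide bottles meanwhile.
3. Measure cage airflow, temperature, vibration and noise, including ultrasound. Restore previous settings, isolate the blower and add nesting material.
4. Log overnight light and room temperature, and correct any timer or thermostat faults.

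Involve the veterinarian now, with colony PCR testing and examination of affected dams and placentas, to exclude infection.

If the cause remains unclear, compare both feeds on both rack types using newly mated inbred females. Weight gain by E12.5 gives an early indication, and E17.5 fetal weights and resorptions confirm it.

Expect recovery in pregnancies conceived after the fix, usually within one or two months. Failing that, move breeders to another room once health screening is clear.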